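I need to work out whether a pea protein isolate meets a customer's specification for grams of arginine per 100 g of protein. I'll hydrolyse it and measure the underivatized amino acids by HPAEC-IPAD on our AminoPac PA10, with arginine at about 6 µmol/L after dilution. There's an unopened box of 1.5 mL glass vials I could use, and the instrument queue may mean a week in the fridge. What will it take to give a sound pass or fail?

The vials could pass a batch that ought to fail. Glass used without washing produces a peak that counts as arginine, about 0.6 µmol/L initially and about 2.4 after a week's refrigeration. That would add some 40% to my value. Whether our brand does it is an open question, as the effect is established for just one supplier.

I should use polypropylene for hydrolysates, standards and blanks. If I had to use glass, I'd give it 12 hours in detergent, a thorough rinse with pure water and drying at 80 °C. Either way, I'll inject fresh and week-old water from both materials alongside a low arginine standard.

Is the fix certain to work? For washing, no. It removes the peak from fresh blanks, but I don't know that the peak stays away in storage. Polypropylene does avoid the vial peak for a refrigerated week, leaving only a slight, steady negative signal, although it can't remove interference from the sample itself. With a week's queue ahead, I'll use polypropylene and judge the specification on that run.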